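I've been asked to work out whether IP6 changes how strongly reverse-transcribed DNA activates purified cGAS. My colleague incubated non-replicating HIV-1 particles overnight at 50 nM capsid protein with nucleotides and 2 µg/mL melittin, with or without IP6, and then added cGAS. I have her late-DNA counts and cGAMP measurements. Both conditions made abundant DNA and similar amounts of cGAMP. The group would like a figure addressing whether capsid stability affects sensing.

Before interpreting cGAMP, I need evidence that leaving out IP6 actually destabilized these cores. Abundant DNA in both arms makes me doubt it. At this particle concentration, melittin under roughly 2.5 µg/mL can support late synthesis without added IP6, possibly because some membrane stays around the core. We may have compared two protected populations, in which case similar sensing says little about stability. Working out the dilution of packaged IP6 would not reveal this.

First I'll verify that the late signal disappears without dNTPs, to rule out plasmid. Then comes the decisive experiment, which is a melittin series of 1, 2.5, 5, 10 and 20 µg/mL with zero and 40 µM IP6 at each point. Every reaction gets 50 nM capsid protein, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides matched by magnesium. They will run for 16 hours at 37°C beside no-melittin and no-dNTP controls.

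I'll quantify early and late DNA and plot the late-copy ratio, plus IP6 over minus IP6, marking it as a lower bound wherever the denominator reaches background. If added melittin selectively lowers the minus-IP6 arm, the old dose was probably disrupting too little membrane. I'll pick a point on the high plateau where the plus-IP6 yield holds up, expecting something around 10 µg/mL. The low-dose effect is sparsely documented and its mechanism is unconfirmed, so our own lot and particles must set the number.

I also can't simply flood the reaction, because melittin above about 25 µg/mL can inhibit the cGAS stage. I'll test cGAS on naked DNA with and without my chosen dose. Once that shows no interference, I'll repeat the sensing experiment and plot cGAMP alongside DNA yield. The figure should wait for those data.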